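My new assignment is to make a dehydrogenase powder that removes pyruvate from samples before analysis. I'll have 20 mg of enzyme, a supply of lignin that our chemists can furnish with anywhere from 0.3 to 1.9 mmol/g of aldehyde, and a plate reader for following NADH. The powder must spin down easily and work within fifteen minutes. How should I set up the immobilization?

I'm choosing how much of a solid to modify, which also means choosing how much to leave as it is. Untreated material isn't necessarily idle. Over a large area, slight attractions add up and take molecules out of action. People who collect salmon mucus on cotton get falsely low readings for some proteins, probably because the fibres hang on to them.

Lignin is my cotton, and its hydrophobic surface binds protein by itself. If I chose few aldehydes to spare the enzyme, I could spend my stock on a feeble powder, with an empty supernatant reassuring me throughout.

What I couldn't have deduced is that low density on lignin can be drastically worse for activity than high density. Exposed backbone is probably more destructive than multipoint attachment. The evidence is thin, so I won't assume an optimum.

I'll request 1.5 mmol/g, load 5 mg of protein per gram, and measure the washed powder's activity. A small portion of carrier gets sodium borohydride first, to show how much binds without aldehydes. If that control binds heavily and recovery disappoints, I'll coat with 10 mg/mL polyethyleneimine overnight at pH 10, reduce, wash, and bind enzyme for an hour in 10 mM phosphate at pH 8.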